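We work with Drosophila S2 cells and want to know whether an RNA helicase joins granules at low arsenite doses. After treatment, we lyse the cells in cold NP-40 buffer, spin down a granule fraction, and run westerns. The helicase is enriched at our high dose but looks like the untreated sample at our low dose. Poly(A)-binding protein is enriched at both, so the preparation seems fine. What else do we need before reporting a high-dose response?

Your only evidence that the low-dose preparation worked comes from a different protein. Poly(A)-binding protein may stay in a sedimenting particle while a weakly bound helicase dissociates into the buffer. If stronger stress makes sturdier granules, you would get these blots even with recruitment at both doses.

Repeat the untreated, low and high conditions, dividing each when exposure finishes. Process one portion as usual. Hold the other, still intact, in 1% formaldehyde on ice for an hour, then add glycine to 0.1 M, wash, and fractionate. Heat the fractions in sample buffer at 95°C for 20 minutes before loading. Also stain cells from each condition for the helicase and a granule marker.

Ask whether the helicase's pellet-to-supernatant ratio in fixed low-dose cells exceeds that in fixed untreated cells. If so, and foci are visible, a fragile association is likely. Colocalization will help identify the structure.

This recipe comes from limited work in yeast and may need adjusting for S2 cells. Probe a soluble glycolytic enzyme, and if it sediments, shorten fixation and confirm complete lysis.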